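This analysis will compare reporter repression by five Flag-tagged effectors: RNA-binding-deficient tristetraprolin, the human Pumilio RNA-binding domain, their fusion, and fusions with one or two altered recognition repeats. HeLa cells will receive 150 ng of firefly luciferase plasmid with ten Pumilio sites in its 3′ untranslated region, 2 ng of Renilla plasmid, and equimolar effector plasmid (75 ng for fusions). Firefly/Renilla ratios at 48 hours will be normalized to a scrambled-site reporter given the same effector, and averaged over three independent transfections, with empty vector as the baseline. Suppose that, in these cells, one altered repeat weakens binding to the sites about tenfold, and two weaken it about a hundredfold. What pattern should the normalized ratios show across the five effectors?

Repression should require both tristetraprolin activity and recruitment to the reporter. Tristetraprolin alone cannot find the sites, and the Pumilio domain alone lacks the main repressive regions, so both should give ratios near the empty-vector baseline. The intact fusion should give the lowest ratio, with repression weakening as recognition repeats are altered.

Equimolar plasmid does not guarantee equal soluble protein, so abundance could in principle produce or obscure this ranking. However, the three fusions differ at only a few RNA-contacting residues, which the Pumilio scaffold generally tolerates. Cancelling the affinity losses would take roughly tenfold or hundredfold more mutant protein, which is implausible for such similar constructs. The separate domains may differ more in abundance, but extra protein would not supply their missing functions.

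The expected order therefore holds: the intact fusion lowest, the one-repeat variant intermediate, the two-repeat variant closer to baseline, and both separate domains near baseline. The steps need not be proportional to affinity, because occupancy and repression across ten sites can saturate.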